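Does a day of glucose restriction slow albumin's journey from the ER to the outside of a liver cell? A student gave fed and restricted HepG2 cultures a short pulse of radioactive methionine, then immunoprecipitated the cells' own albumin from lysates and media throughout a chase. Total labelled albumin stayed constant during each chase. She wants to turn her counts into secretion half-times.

Let F be the fraction of labelled albumin in the medium. If, after a transit lag L, the remainder leaves at rate k, then dF/dt = k(1 − F). Integration gives F = 1 − exp(−k(t − L)), so half is secreted by L + ln(2)/k.

A hooked reporter would add a release time that starvation might lengthen, calling for independent release mechanisms and an untriggered cargo. Native albumin needs no release, so that term is absent. Fit each condition and compare the half-times as usual, drawing conclusions about albumin secretion.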